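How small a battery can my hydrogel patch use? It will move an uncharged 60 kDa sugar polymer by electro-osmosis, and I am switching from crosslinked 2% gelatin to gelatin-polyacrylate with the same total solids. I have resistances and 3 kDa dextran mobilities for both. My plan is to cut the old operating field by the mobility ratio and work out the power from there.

That shortcut could give you roughly triple the field you need. Large neutral molecules can lag behind small ones in dilute gelatin but outrun them once polyacrylate is added, so your ratio may not transfer.

Published findings conflict, so check with 3, 10 and 70 kDa dextrans in both gels, in triplicate, in your working medium. Calculate μ = (v_on − v_off)/E from equal field-on and field-off periods, where E is current times resistance over length. Divide your old field by the 70 kDa blend-to-gelatin ratio, then estimate the new gel's power draw as (EL)²/R.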